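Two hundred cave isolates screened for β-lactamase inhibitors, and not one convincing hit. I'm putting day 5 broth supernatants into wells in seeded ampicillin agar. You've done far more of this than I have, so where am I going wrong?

My best bet is that day 5 broth holds too little inhibitor, though zero in 200 can be real. First put a clavulanate dilution series in your wells. Good zones at low doses point to the cultures, and poor zones to the assay.

- Production may need other conditions. Try plugs from two or three solid media at days 7, 14 and 21, since cave isolates often grow slowly.
- The inhibitor may be dilute or unstable. Test supernatants fresh and after tenfold concentration by freeze-drying.
- The assay may be insensitive. Too little ampicillin may hide weak producers even when a strong control works. Titrate fresh ampicillin and retest at the highest level allowing even growth, alongside your current level and none. Use a light lawn of a TEM-1 or staphylococcal penicillinase producer, since AmpC responds poorly to clavulanate.

If plates stay blank, rescreen with nitrocefin and enzyme, which detects weaker inhibition.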